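Lower the voltage for nocodazole-pretreated fibroblasts

In at least one mouse embryonic fibroblast line, electroporating a large plasmid at 300 V in a 4 mm cuvette kills most cells pretreated overnight with nocodazole. At 250 V, over 80% survive after a 15-hour pretreatment. Keeping the usual 300 V program can therefore cost you most of your cells. Results differ between labs, however, so check this in your own system.

The likely explanation is that pretreatment lowers the voltage cells can survive, since most untreated cells tolerate 300 V with concentrated, ethanol-washed DNA. Plasmid toxicity plus ordinary drug toxicity could also explain the deaths. Lowering the voltage helps either way.

If you pretreat, use 700 ng/ml nocodazole for 15 hours. Put the cells in 250 µl of Opti-MEM with GlutaMAX and add 20 µg of ethanol-washed plasmid from a 2 µg/µl stock. Give two 10 ms square pulses, 10 seconds apart, at 250 V in a 4 mm cuvette. Transfection stays efficient. Keep to 15 hours, because 18 hours lowers viability, and both 12 and 18 hours give poorer survival after selection. Pretreatment alone improves apparent knock-in only slightly.

To check your own cells or electroporator, pretreat one culture and collect both floating and attached cells. Using one clean DNA preparation, give equal numbers of live cells no pulse, your usual voltage or about 83% of it. The next day, count live transfected cells, and judge survival against the unpulsed sample. If the lower voltage yields more live transfected cells, adopt it. If it does not, keep your usual voltage.

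Adding nocodazole directly to the cuvette gives a larger gain in apparent knock-in, scored as reporter loss. Use 70 µg/ml and change the medium about 15 hours later. At one reporter locus, this raises apparent knock-in roughly fourfold without lowering next-day viability. Doses up to 40 µg/ml give no clear gain. However, the cells reportedly become multinucleated and halt division, and the extra reporter loss could reflect deletions or chromosome loss instead of knock-in. It is unproven that the gain extends to endogenous loci or that the cuvette dose works alone, so try it with and without pretreatment, at both voltages.

Start pretreated cells at the lower voltage unless your check favours the usual one. Adopt the cuvette dose only if junction-confirmed knock-in rises over a matched DMSO control and ploidy stays normal.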